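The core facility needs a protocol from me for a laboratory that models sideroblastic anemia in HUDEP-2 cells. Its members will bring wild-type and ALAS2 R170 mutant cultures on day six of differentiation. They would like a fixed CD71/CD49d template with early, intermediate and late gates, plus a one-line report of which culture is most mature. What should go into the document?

The report line needs the most thought, because users will copy it straight into their papers. These heme-deficient mutants run lower than wild type for both markers, and a fixed template would call them more mature. On stained slides, the mature share is smaller. I must not build a form that turns dim staining into a verdict on stage. Falling back on CD49d would not help, since it shifts along with CD71.

I will write the protocol as follows.

1. Users culture mutant and wild-type cells side by side and record the medium and harvest day.
2. They reserve part of each flow sample for a May-Grünwald-Giemsa slide. I will make this mandatory whenever heme or iron metabolism is disturbed.
3. We acquire all samples with the same settings and name the gates by marker intensity.
4. Users count morphological stages and submit the percentage in each. I will advise them to emphasize nuclear condensation, as cytoplasmic color varies with hemoglobin.
5. Anyone wanting stage-matched fractions first sorts both lines through one narrow CD71/CD49d gate and compares nuclear size after DNA staining. A consistent difference shows that the gate does not match nuclear maturation.
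6. The report presents both sets of numbers, and every sentence about maturation names its readout.

Users will ask which result to believe. I will explain that this is unresolved: iron overload possibly lowers the markers regardless of stage, or hemoglobin-poor cells may just appear younger under the stain. That is why neither column gets to overrule the other.

For unperturbed differentiation, the ordinary staging template remains appropriate, and I will keep it available. For the anemia lines, I am replacing the one-line verdict with a table that requires both the flow result and the slide count.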